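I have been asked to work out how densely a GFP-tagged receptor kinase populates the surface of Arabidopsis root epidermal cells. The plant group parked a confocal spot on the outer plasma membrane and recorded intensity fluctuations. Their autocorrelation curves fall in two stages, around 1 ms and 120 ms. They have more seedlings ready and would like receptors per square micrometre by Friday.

Calling the early stage blinking could inflate my count, because the focus reaches cytoplasm, where receptor on internal membranes can diffuse even without free GFP. I'll fit slow 2D plus fast 3D diffusion, multiplied by a microsecond photophysics term. First, though, I'll ask for a few recordings with the pinhole diameter doubled. Diffusion takes longer across a bigger volume, whereas blinking barely changes. If the 1 ms time lengthens, I'll count only the slow share as surface receptor, assuming equal brightness. If it holds still, I'll treat it as photophysics.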